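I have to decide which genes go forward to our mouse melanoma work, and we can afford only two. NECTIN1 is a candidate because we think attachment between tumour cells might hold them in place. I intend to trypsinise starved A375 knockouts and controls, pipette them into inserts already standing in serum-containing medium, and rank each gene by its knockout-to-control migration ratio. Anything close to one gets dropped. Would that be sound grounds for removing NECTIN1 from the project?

No, this ranking could discard NECTIN1 for the wrong reason. A375 controls that meet the gradient immediately migrate about as much as NECTIN1 knockouts, so I should expect a ratio near one. The lower migration of controls shows up after dense settling, probably because they have then built adherens junctions. More replicates of my original plan would only repeat the false negative.

For the ratio I need, I will put 40,000 cells on each 6.5 mm insert with 8 µm pores and leave them for 12 hours without serum, IGF1 or insulin. Then I will move the inserts over serum for 6 hours. Spare inserts taken at transfer will tell me whether the controls are alive and have junctions, and how many early crossers to subtract.

Other adhesion genes may behave differently, so each gets a dense pilot with and without settling, at equal total starvation. I will drop one for showing no effect only if neither version reveals a gap, migration is measurable and the controls have junctions. The mouse shortlist waits for those counts.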